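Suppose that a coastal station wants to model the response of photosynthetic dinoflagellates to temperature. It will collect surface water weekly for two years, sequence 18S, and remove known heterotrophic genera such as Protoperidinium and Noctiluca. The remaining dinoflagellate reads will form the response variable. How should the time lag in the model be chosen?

The response variable rests on names whose meaning was established in a few studied organisms. Elsewhere, other populations may share such labels and lend them their own dynamics. In retinal tumour organoids, for example, dividing cone precursors carry other neurons' markers, making those neurons appear to proliferate.

Here, unrecognised grazers would inflate the series, and the fitted lag might partly describe predators following prey. Freshwater cryptophytes give grounds for suspicion: with the heterotrophs CRY1 and Goniomonas removed, aplastidic cells apparently remain under photosynthetic names.

Dropping known heterotrophs therefore cannot be assumed to leave phototrophs, and only cell counts will show whether it does here. Fix an aliquot every week, score dinoflagellates for chloroplast autofluorescence, and distinguish plastids from swallowed algae. Choose the lag by fitting the concentration of plastid-bearing cells.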